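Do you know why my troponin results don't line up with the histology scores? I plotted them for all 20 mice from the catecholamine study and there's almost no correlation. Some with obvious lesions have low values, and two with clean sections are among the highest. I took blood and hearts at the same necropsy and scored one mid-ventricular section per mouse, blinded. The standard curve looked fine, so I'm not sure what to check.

My best bet is timing. Troponin peaks within a few hours of a catecholamine dose and is often near baseline by 48 to 72 hours, when lesions are easiest to see. Both measurements can therefore be right and still disagree, although the two high values with clean sections may have a separate cause.

I'd check these in order:

1. Time since dosing. Replot by interval from last dose to necropsy. If it was a day or more, or dosing was repeated, low troponin with obvious lesions is expected. Macrophages or fibrosis would confirm older injury, whereas a heart taken within hours can look normal on H&E.

2. Missed lesions. Catecholamine injury is patchy and favors the subendocardium and apex, so one mid-ventricular section can easily miss it. Cut apical, middle and basal levels, starting with those two mice, and measure percent area injured.

3. Blood collection. Cardiac puncture can contaminate a sample with myocardial troponin, producing occasional very high values. Check how those two were bled and whether any controls are high. Use the vena cava next time.

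4. Sample problems. Hemolysis and fibrin can distort results despite a good curve. Respin and rerun the discordant samples in duplicate, both at the original dilution and diluted twofold further. Disagreement after correcting for dilution suggests interference.

Start with the necropsy records and the extra sections from those two hearts. If you find lesions, sampling explains them. If the hearts stay clean and the values repeat, very early injury or puncture is more likely. Keep both mice in the analysis unless you can document a technical fault, and use Spearman correlation because the scores are ordinal.

Next time, take a small saphenous sample about two to four hours after dosing and collect hearts at 48 to 72 hours. For this study, if the blood was taken late, use multilevel histology as your main measure of injury.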